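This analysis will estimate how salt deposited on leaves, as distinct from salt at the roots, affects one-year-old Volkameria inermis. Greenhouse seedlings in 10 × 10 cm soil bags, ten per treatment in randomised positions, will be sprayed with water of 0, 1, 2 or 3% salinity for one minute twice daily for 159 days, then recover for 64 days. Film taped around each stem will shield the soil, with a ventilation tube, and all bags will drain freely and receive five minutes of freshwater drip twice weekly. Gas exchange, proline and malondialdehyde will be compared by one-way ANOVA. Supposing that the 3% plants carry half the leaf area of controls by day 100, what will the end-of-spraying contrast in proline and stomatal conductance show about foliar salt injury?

The bags hold only about a litre, and with the soil covered, transpiration governs how fast they dry. Controls with twice the leaf area could use roughly twice the water, plausibly exhausting much of their supply between waterings while the 3% bags stay moist. Drainage equalises moisture only just after thorough irrigation. Drought raises proline and closes stomata, as salt does, so thirsty controls would shrink or even reverse the contrast, and randomisation cannot prevent this. The result will therefore mix foliar injury with root water supply, and a small difference will not demonstrate tolerance. We should instead water each bag to a common moisture target, checked with probes, and sample at matched moisture.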